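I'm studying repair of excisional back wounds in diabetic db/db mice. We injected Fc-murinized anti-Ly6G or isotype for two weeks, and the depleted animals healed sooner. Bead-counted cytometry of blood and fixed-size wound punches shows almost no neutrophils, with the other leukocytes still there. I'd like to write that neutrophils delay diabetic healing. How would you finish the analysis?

Writing that now could credit neutrophil loss for healing caused by extra monocytes. Murinized anti-Ly6G can push monocyte numbers up in the circulation and in inflamed skin, and finding them "still there" only shows that they survived. The evidence is thin and may not carry over to wounds, so test it in yours.

First, express both populations as cells per microliter and per punch. Among live CD45+ CD11b+ events, use CD115 for blood monocytes and high Ly6C for wound monocytes. Bound antibody hides Ly6G, so find neutrophils by intermediate Ly6C without Siglec-F or, in blood, CD115.

Next, estimate each fold change over wounded isotype controls, with a confidence interval. A broad interval cannot demonstrate stability. Convincingly stable monocytes at both sites need no further regimen.

Should they be elevated, repeat the wounding with rat 1A8 and its matched control. It is less efficient, especially over long courses, so verify lasting neutrophil loss alongside unchanged monocytes. Failing that, try genetic neutropenia with identical checks. Faster closure under both approaches would support your claim.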